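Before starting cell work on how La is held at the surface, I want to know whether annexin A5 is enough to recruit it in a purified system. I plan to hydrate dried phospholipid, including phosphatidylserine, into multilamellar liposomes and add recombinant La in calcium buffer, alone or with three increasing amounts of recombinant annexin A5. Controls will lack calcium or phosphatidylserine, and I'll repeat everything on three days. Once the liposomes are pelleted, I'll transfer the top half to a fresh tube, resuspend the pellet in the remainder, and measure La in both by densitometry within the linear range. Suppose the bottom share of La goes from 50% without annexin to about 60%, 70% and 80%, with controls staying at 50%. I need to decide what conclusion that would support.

I start with the arithmetic. Unbound La should divide equally between the two halves, so 50% in the bottom means no detectable binding. Bottom shares of 60%, 70% and 80% then correspond to about 20%, 40% and 60% of La sedimenting.

If I were wrong to call that recruitment, what could have happened? La might have precipitated with annexin and pelleted independently of the membranes. But protein aggregation, even if it needed calcium, should also occur with liposomes lacking phosphatidylserine. That control stays at 50% with annexin present, so this explanation does not hold up.

Could annexin instead clump the liposomes and trap La solution between them? Trapped fluid has about the same La concentration as the supernatant, and I am already measuring the entire bottom half. Entrapment therefore cannot produce the fourfold bottom-to-top difference at the highest dose.

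The step my controls see least well is lipid recovery. La might already bind phosphatidylserine in calcium, with annexin merely helping those liposomes to sediment. For that to explain the series, however, almost none of the La-bearing lipid could pellet without annexin. Multilamellar liposomes are large and sediment readily, and calcium tends to aggregate those containing phosphatidylserine further. This would be a serious concern with small sonicated vesicles, but it is unlikely here, and comparable pellets with and without annexin would be reassuring.

I would conclude that annexin A5 is sufficient to recruit La to phosphatidylserine-containing membranes in this purified system, in a dose-dependent and calcium-dependent manner, with about 60% recruited at the highest dose. No other protein is needed. The simplest interpretation is that La associates with membrane-bound annexin, although the assay does not map that contact. This is a sound basis for the cell work, which can test whether annexin A5 is actually required to hold La at the surface.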